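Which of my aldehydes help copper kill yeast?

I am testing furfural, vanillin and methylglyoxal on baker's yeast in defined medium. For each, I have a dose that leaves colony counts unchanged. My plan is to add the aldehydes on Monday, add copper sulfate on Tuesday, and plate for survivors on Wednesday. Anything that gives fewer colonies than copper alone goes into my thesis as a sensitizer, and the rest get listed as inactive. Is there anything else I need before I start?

You need a second arm in which each aldehyde goes in on Tuesday, together with the copper. A head start can reverse an aldehyde's effect.

In cultured *Mycobacterium tuberculosis*, methylglyoxal increases killing when it arrives with copper but appears protective when given beforehand. Para-hydroxybenzaldehyde sensitizes when given 24 hours early and appears protective when added simultaneously. Either schedule alone would miss one. The protection is poorly quantified, and yeast may behave differently, so test both arms side by side.

Give each arm untreated, aldehyde-only, copper-only and combination cultures, matched for time in the medium. Use several copper concentrations, since the partly lethal dose can drift between runs. Plate from undiluted to about 10⁻⁶ so that you can count a change in either direction.

For every arm and copper dose, calculate:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

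Negative means sensitization, and positive means protection. Confirm that aldehyde alone is harmless, that copper alone leaves countable colonies, and that the sign repeats independently. In your thesis, state the schedule beside every result.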